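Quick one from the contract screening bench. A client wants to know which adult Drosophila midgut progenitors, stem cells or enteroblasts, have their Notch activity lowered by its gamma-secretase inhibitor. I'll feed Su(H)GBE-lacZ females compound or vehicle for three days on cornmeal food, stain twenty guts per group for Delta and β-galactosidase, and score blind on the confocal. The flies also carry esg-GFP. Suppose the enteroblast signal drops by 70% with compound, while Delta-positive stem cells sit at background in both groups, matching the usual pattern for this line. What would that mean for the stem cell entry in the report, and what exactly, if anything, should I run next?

Start with what each cell type shows before treatment. Stem cells display Delta, which activates Notch in neighbouring enteroblasts, so enteroblasts have plenty of reporter signal to lose. Stem cells are already at background on vehicle. If they had a little Notch activity and the compound abolished it, they would look just as they would if the compound did nothing. More guts or blinder scoring cannot separate those cases.

Could the enteroblast result mislead us too? β-galactosidase is stable, but leftover protein would tend to understate inhibition. Poor feeding or delivery is hardly a concern given a 70% drop. Cell identity matters more, because Notch inhibition can produce extra Delta-positive cells. However, esg-GFP lets you find small, Delta-negative progenitors without relying on the reporter, and losing the most inhibited cells from that class would again tend to shrink the effect.

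It is tempting to say that stem cells simply have no Notch activity to lower. Yet they express the receptor, and one synthetic reporter can miss weak signalling. Since the client asked about both cell types, that gap needs a measurement with room to fall. Counting transcripts of the natural E(spl) targets offers this, and doing it in intact tissue avoids the enteroblast contamination that could dominate a sorted sample.

Report enteroblast activity as lowered and stem cells as "not determinable, reporter at background in vehicle controls". I am sure of that limit, but cannot predict their response. Repeat the feeding with single-molecule FISH for E(spl)mβ and m3, counting transcripts in Delta-positive, esg-GFP-positive cells and comparing per gut. Change the entry only if vehicle stem cells read clearly above a negative-control probe.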